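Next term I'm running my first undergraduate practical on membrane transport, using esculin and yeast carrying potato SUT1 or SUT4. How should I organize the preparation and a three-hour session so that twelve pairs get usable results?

I'd grow the cells yourself and have students do the uptake, washes and measurement. Give each pair SUT1, SUT4 and empty vector in duplicate, with SUT1 as the dependable positive. Plan on 8 mM esculin at pH 5 for all three, because the usual 1 mM can leave the low-affinity SUT4 looking like empty vector. The increase doesn't work in every setup, so check it in rehearsal, and treat SUT4 as an open question if it stays at background.

For preparation:

- A month ahead, transform the strains, make glycerol stocks and rehearse with the classroom equipment. Compare 1, 2, 4 and 8 mM esculin, with vector cells at each, and check that 20 mM sucrose lowers SUT4 uptake more than glucose or sorbitol does.
- A week ahead, streak selective plates. Prepare 25 mM sodium phosphate adjusted to pH 5, and book a plate reader and a microscope with a DAPI filter.
- The day before, start selective cultures timed to reach mid-log phase. About 100 ml per strain leaves plenty spare.
- That morning, make 8 mM esculin (or your rehearsal's best concentration) in the buffer, check that it stays dissolved, protect it from light and dispense coded tubes containing about 1 ml of cells at OD 1.

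For the session:

- Spend 25 minutes on the briefing, then pelleting cells and resuspending them in 200 microlitres of esculin solution.
- Incubate for 60 minutes at 30 °C with shaking while students record predictions.
- Allow 30 minutes for three washes in buffer and transfer to black, clear-bottomed plates.
- Take 30 minutes to read fluorescence at about 367 nm excitation and 454 nm emission, plus OD600, and look at the cells.
- Use the last 35 minutes to subtract blanks, normalize to OD and pool results.

Lost pellets and leftover dye are the likeliest failures, so demonstrate removing the supernatant. Centrifuges are the usual bottleneck, so aim for one per three pairs and stagger the starts. Set the reader's gain on SUT1 beforehand.

If the rehearsal leaves time, add SUT1 at pH 7 to illustrate proton dependence, washing everything in the same buffer because esculin fluorescence is pH sensitive. Without a reader, compare pellets under a shielded UV lamp. Keep spare loaded cells and your rehearsal data so that everyone has something to analyse.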